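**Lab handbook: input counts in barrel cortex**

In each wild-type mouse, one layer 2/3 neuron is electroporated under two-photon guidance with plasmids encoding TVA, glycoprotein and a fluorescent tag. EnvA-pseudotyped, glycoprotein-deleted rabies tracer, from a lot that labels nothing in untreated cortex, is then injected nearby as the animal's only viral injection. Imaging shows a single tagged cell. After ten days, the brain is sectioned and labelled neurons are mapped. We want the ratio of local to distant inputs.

Count the tracer-positive, tag-negative neurons as inputs and report the ordinary local-to-distant ratio, with no background subtraction.

Subtraction is needed when a Cre-dependent helper virus is injected into the tissue. Many cells then carry the TVA gene, and some can express enough without Cre to admit tracer while showing no tag. These cells can rival one starter's local inputs and have to be measured in survival-matched no-Cre animals. Here the TVA gene was delivered to one neuron through a pipette, so there is no surrounding population of helper-carrying cells to leak.

1. **Confirm the starter in the sections.** It should contain both tag and tracer and lie where it was imaged, because all inputs will be attributed to it.
2. **Record the tracer lot and its test in untreated cortex.** That test covers entry by unpseudotyped particles, which is a separate source of stray labelling.
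3. **Fix the local boundary before counting.** Apply one anatomical definition to every brain, since moving the boundary shifts cells between numerator and denominator.
4. **Count local cells (L) and distant cells (D), excluding the starter.** Sample both in the same way, so that neither is favoured, and avoid counting a cell twice in adjacent sections.
5. **Calculate mean L divided by mean D.** Leave L as counted. Subtracting a figure borrowed from helper-virus experiments would discard real inputs.
6. **Bootstrap whole animals for an approximate interval.** Cells within a brain share a starter, so the animal is the independent unit.
7. **Report each brain's counts and the survival time.** Labelling accumulates, so comparisons need equal survival. Describe the result as a ratio of labelled cells, because tracing captures a small and possibly biased fraction of a neuron's inputs.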